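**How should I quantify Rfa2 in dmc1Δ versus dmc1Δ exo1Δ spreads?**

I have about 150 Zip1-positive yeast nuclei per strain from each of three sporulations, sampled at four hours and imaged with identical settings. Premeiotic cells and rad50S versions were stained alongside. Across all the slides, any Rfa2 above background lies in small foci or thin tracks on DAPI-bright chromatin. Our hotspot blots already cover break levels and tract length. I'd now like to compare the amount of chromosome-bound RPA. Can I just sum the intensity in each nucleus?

Yes. Summing becomes misleading when spreads contain large RPA clumps in DAPI-poor regions, as happens increasingly when Red1 is reduced. Those clumps also form in rad50S cells, so they add signal that does not reflect resection. You describe staining confined to foci and tracks on chromatin on every slide, controls included. Your nuclear total therefore measures what you want, and no extra masking is needed.

1. Confirm that the raw images have no saturated pixels, and correct uneven illumination if necessary. Use the same projection method throughout if you collected stacks.
2. Code the filenames so that you select and outline nuclei without knowing the genotype.
3. Apply one inclusion rule to both strains, accepting intact, nonoverlapping, Zip1-positive spreads.
4. Outline each nucleus in the DAPI channel, then record its area in pixels and its summed Rfa2 intensity.
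5. Measure background per pixel in a nearby empty part of the same field.
6. Calculate the net signal as summed intensity minus nuclear area times background per pixel.
7. Process the premeiotic and rad50S nuclei identically, and display them to show the baseline.
8. Take the median for each strain in each sporulation. Plot these over the individual nuclei, and report the ratio between strains with its uncertainty. Your sample size is three cultures per strain, because nuclei from one flask are not independent replicates.

Describe the result as chromosome-bound RPA per nucleus. That quantity depends on both the number of unrepaired breaks and the amount of single-stranded DNA at each, so present it beside the blots you already have. They will let readers judge which of the two accounts for any difference.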